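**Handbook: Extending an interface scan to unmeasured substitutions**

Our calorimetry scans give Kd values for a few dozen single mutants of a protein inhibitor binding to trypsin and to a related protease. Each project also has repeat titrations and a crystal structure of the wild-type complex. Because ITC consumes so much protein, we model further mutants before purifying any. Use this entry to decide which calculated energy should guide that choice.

An energy calculated from a modeled complex reflects both the scoring function and the program that placed the atoms. Changing that program can alter correlation with experiment by up to about twofold, so a comparison using one builder may discard a good score. The evidence is slim and comes from antibodies, and these steps test whether it applies to your complex.

1. **Convert affinities with ΔG = RT ln Kd, and withhold some mutants.** Picking among many options flatters the winner, so you need independent data.
2. **Use Rosetta and at least one other builder.** Make about 20 models of the wild type and each mutant with both, keeping template and later minimization identical. Never skip this step. Side-chain repair leaves backbone errors, and averaging leaves errors that the models have in common.
3. **Apply several quick scores to each ensemble.** Retain each score's own preparation so that it is judged fairly, then correlate the mutant averages with ΔG.
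4. **Graph correlation against models averaged.** Bootstrap the models for error bars. A curve that has not leveled off calls for more models.
5. **Calculate pairwise heavy-atom RMSD within ensembles.** Nearly identical models may indicate inadequate sampling.
6. **Look at each protease alone before pooling.** Partner-specific offsets can mask or reverse a real trend.
7. **Find the noise limit.** Repeatedly perturb two copies of the ΔG values with Gaussian error matching your repeat titrations, and correlate them. This shows roughly how much agreement the data can support.
8. **Select the builder and score as a unit.** Compare them by bootstrapping mutants, and confirm on the withheld set. Use both in production, since the performance may not transfer to another builder.
9. **Purify a varied group of candidates.** Individual predictions remain unreliable. The models also assume the crystal's binding orientation, so consider docking for mutants likely to shift it.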